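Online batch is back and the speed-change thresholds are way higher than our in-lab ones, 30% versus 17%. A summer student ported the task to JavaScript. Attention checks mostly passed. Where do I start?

Start with the port. Run two or three people on both versions on the same lab machine. If JavaScript is worse there too, it's the code, and if they match, it's the home setups or participants. I'd check these in order:

- The task may have changed. Compare step size, duration, staircase rule, feedback and threshold definition, and run both datasets through one analysis script. Your gap is close to twofold, so look for a change coded as plus and minus around the base in only one version. Even if both straddle the base, one may report the full step, which doubles the threshold, or more if divided by the starting speed. With a fixed comparison speed, score both as (end speed - comparison speed)/comparison speed, since people can do the task just by comparing end speeds.

- Motion may be tied to frames. Code assuming 60 Hz runs too fast on faster screens, and dropped frames mask speed changes. Use requestAnimationFrame timestamps, and split the existing data by frame rate if it was logged.

- People may be lapsing or underpractised, which attention checks often miss. Look at accuracy on the largest changes. If a subgroup falls below about 85 to 90%, refit with a lapse rate and report results with and without them. Add practice with feedback next time.

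- Stimulus size and speed may vary with the display. Add credit card scaling and a viewing distance check.

Pilot about ten people before another full batch. If a gap remains, include an online comparison condition and rely on within-person differences.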